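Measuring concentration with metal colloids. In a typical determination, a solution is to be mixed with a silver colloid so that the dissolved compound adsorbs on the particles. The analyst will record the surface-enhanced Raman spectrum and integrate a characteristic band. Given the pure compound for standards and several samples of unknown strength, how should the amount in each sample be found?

Establish the shape of the response before converting intensity to concentration. Berberine on hydroxylamine-reduced silver without an aggregating agent peaks near 1 µM and weakens at higher doses, so one intensity can represent two concentrations. Other systems need their own scan of standards. Then measure closely spaced dilutions of each unknown in fresh colloid, holding batch, mixing proportion and timing constant. A lone large dilution can pass over a peak unnoticed. When the signal declines steadily from the first step, calibrate in that range. When it climbs or holds level, map the curve before quantifying.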